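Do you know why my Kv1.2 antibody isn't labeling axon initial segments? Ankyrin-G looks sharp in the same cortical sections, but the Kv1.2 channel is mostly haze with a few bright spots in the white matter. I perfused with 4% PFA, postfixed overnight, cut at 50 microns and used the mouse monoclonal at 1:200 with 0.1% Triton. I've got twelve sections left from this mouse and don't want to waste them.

My best bet is that the overnight postfix masked the epitope. Kv1 channels at the initial segment are very sensitive to fixation. The white matter spots may be juxtaparanodes, so check your existing slide for pairs flanking ankyrin-G-positive nodes. Those would tell you the antibody works.

I'd spend four sections on a pilot. Heat one in 10 mM sodium citrate, pH 6, at 80 °C for 20 to 30 minutes. Treat another with 0.2 mg/mL pepsin in 0.2 M HCl at 37 °C for about five to ten minutes, handling it gently afterward. Leave the third without retrieval, and use the fourth as a no-primary control. Raise Triton to 0.3% throughout, since penetration is the next likeliest problem, and incubate at 1:200 for 48 hours at 4 °C. Keep the ankyrin-G costain, and look at the distal initial segment, where Kv1.2 concentrates.

If the control is hazy too, suspect autofluorescence or the secondary binding endogenous mouse IgG. A far-red secondary specific to your monoclonal's IgG subclass helps with both, so I'd use one from the start.

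If neither retrieval works, save the other eight sections. Perfuse the next mouse with 1 to 2% PFA and postfix for no more than an hour or two.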